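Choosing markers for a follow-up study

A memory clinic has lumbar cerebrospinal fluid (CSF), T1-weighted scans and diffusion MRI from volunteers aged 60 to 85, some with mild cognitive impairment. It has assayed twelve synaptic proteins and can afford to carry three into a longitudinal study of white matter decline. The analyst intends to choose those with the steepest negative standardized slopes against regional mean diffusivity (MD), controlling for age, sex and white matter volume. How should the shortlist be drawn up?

Before ranking the proteins, find out how much each slope depends on ventricular size. Larger ventricles may dilute CSF proteins. They may also raise measured MD by mixing fluid into white matter voxels, and because CSF diffusivity is roughly four times that of the tissue, a little is enough. Together these effects produce a negative slope, so the proposed ranking could favor the proteins most sensitive to dilution. Neither a fractional anisotropy threshold nor adjustment for white matter volume excludes this.

Begin by measuring total ventricular volume and intracranial volume on each T1 scan. Regress the first on the second and divide the residuals by their standard deviation. The result, V, expresses ventricular size relative to head size. Plot it against each protein and each region's MD.

The decisive step is to fit two models to identical participants:

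MD ~ protein + age + sex + white matter volume

MD ~ protein + age + sex + white matter volume + V

Do this for every protein and region, since one may hold while another collapses. Report both protein coefficients with confidence intervals, and calculate attenuation as 1 − (coefficient with V / coefficient without V). Judge the change in size, because lost significance may only reflect lower precision. Then repeat without the cognitively impaired volunteers to see whether they drive the association.

Proteins whose coefficients hold have associations independent of ventricular size and are the more defensible choices. Where a coefficient shrinks substantially, record that the association cannot be separated from ventricular enlargement. If V cannot be obtained, treat the shortlist as provisional and name dilution and partial volume as untested explanations.

Evidence for these mechanisms is limited, and enlargement also reflects real neurodegeneration, so adjustment can remove true signal. Before discarding a candidate, probe contamination with eroded masks or multi-shell free-water modeling, and dilution with reference-protein normalization.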